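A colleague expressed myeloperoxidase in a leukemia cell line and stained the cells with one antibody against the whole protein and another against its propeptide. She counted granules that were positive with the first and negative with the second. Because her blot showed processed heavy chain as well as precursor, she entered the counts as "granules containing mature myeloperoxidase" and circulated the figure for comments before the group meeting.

The label goes beyond the data. Precursor with a concealed propeptide would be counted in exactly the same way, and the blot cannot exclude this because denaturation uncovers epitopes hidden by folding or binding partners.

The essential addition is a line containing precursor but no detectable processed protein on a reducing blot. Cells expressing no myeloperoxidase would test only specificity. She should stain and image both lines identically, using three or more independent cultures. For each antibody, she should measure granularity as 100 × standard deviation / mean cytoplasmic intensity in summed stacks without nuclei, plus three-dimensional Pearson's correlation with a granule marker.

If the difference between antibodies survives in the precursor-only line, her counts cannot identify mature protein. The label should then read "granules containing myeloperoxidase without an accessible propeptide epitope," as it should until the control is done. A difference restricted to processing cells would justify seeking confirmation on a blot of isolated granules. These images cannot prove masking, so she should also exclude off-target staining with knockout cells.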